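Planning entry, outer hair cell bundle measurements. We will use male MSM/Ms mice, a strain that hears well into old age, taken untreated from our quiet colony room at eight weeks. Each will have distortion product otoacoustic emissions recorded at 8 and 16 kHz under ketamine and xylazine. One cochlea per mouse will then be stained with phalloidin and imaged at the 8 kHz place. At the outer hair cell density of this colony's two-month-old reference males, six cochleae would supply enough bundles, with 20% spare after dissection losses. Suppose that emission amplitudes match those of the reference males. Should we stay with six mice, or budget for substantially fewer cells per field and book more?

Our count rests on these mice having about as many outer hair cells per field as the reference males. It is tempting to treat matching emissions as proof, but emissions sum activity over a stretch of cochlea and can survive scattered cell loss. The 8 kHz place is also fairly apical, where mouse emissions are a relatively weak guide to local condition. So we could, in principle, record normal amplitudes and still find gaps in the rows.

For that to upset the budget, though, something must have removed cells from our animals and spared the references. We have the same strain, sex and colony, at essentially the same age, with no treatment and quiet housing. Early age-related loss is a poor candidate at eight weeks in a strain that keeps its hearing. Even if MSM/Ms mice had some peculiarity of cell spacing or apical development, it would already be included in a density measured in this colony. The emissions are only supporting evidence for an estimate that stands well without them.

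Could our own procedure cause the loss? Ketamine and xylazine are routine for these recordings, and ordinary emission stimuli are not damaging enough to strip out hair cells. Anesthetic cooling might lower the amplitudes, but would not remove bundles. Phalloidin labels the actin-rich stereocilia directly, so we are not depending on a marker that might be missing from healthy cells.

That leaves handling damage and normal variation between fields. We have already allowed for dissection losses and still have 20% spare, which should absorb modest differences in density. Booking more animals would mean providing for a deficit with no identifiable cause.

We stay with six mice and plan on the reference density. I am confident that this will supply enough bundles, and the existing margin needs no addition.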